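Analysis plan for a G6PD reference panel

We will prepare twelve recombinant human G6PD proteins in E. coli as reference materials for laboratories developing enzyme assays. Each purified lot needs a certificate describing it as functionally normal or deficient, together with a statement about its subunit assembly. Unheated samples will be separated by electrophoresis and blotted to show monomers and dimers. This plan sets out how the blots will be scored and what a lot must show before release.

Dimer abundance will not serve as a pass criterion. Although active G6PD is oligomeric, the purified human wild type migrates largely as monomer on partially native PAGE. Certain Class I variants, with about a third of normal activity at best, accumulate in the slowest of three bands near 116 kDa. A minimum dimer specification could therefore pass those proteins and reject good enzyme.

1. We will qualify the gel first, since laboratories do not all obtain the same pattern. Wild type and a documented Class I variant will go through steps 2 to 5 before any panel lot is scored.

2. Protein will be incubated at 850 nM in 50 mM Tris (pH 7.4) with 150 mM NaCl, at 23 °C for 30 minutes.

3. Samples will receive Laemmli buffer containing neither SDS nor reductant, run immediately and unboiled on an SDS gel, and be detected by Western blot. Every gel will carry wild type.

4. The monomer and each dimer-region band will be reported as separate fractions of their combined signal, from a minimum of three runs.

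5. Activity will be measured on the preparations that were loaded.

6. The gel will qualify if the deficient control consistently has a larger slow-dimer fraction and a smaller monomer fraction than wild type. Panel lots with that shift will then be marked as suspect, pending their activity results. If the controls are indistinguishable or reversed, certificates will rest on activity, thermostability and size-exclusion chromatography.

7. On size exclusion, we will look for loss of tetramer, because a slow-dimer protein can match wild type in monomer content under column conditions.

8. Lots with unremarkable blots will receive full functional testing, as most milder variants resemble wild type on the gel.

We will release a lot as functionally normal only when both its activity and its thermostability agree with our wild-type standard.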